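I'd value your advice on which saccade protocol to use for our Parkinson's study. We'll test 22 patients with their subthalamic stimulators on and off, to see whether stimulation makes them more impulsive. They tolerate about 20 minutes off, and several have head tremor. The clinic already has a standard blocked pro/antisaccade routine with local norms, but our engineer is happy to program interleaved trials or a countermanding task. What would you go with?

I'd use the clinic's blocked routine, with antisaccade error rate as the primary outcome and latencies to reveal speeding. It's short, has norms, and allows recalibration between blocks.

- Keep recording to about eight minutes, aiming for 60 antisaccades. Start ten minutes after each switch, accepting that washout will be incomplete.
- Counterbalance stimulator order, blind the tester, and keep levodopa timing constant.
- Do setup and practice before switching off. Use padded head support, and pilot two patients off stimulation, when tremor is worst.
- Extra errors could reflect earlier responding, stronger reflexive capture or rule lapses, so compare pooled curves of accuracy against latency, on and off. These may not separate cleanly in patients, so check for plateaus before estimating lapses.

Interleaving is better if your question is task switching, but otherwise muddies the errors. Choose countermanding only if cancelling an initiated response is the hypothesis, since it needs around 200 trials and probably a second off period.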